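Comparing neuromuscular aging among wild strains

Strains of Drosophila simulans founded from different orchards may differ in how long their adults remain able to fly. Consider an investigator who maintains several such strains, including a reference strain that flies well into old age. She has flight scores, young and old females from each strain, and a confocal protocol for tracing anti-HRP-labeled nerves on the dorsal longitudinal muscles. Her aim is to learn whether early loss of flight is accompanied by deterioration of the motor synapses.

The most informative measurement is the share of boutons that retain synaptic proteins. Anti-HRP reveals neuronal membrane regardless of the condition of its synapses. In aging D. melanogaster mutants that fly poorly, arbors often lengthen or stay the same size while those proteins disappear. Other backgrounds and perturbations produce shortening. A ranking of strains by length may therefore bear little relation to synaptic health.

The procedure has seven steps.

1. Test flight at both ages, for example after 3 and 21 days at 29°C, if the strains tolerate those conditions.
2. Label the muscles for HRP, Synapsin on the presynaptic side, and dPak on the postsynaptic side. Incubate with primary antibodies for 48 hours at 4°C.
3. Sample a constant volume, since traced length depends on it. A suitable stack is thirty 1 µm slices from the anterior surface of fiber D, at 63× with 2.5× zoom.
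4. Trace neurites and locate boutons with only HRP displayed. Selecting them by Synapsin would exclude those that have lost it.
5. Fix a threshold for each marker from young reference animals, and compute 100 × positive boutons / all boutons. This is the primary outcome.
6. Compute density as 1,000 × boutons / length in µm. Give raw counts as well, because growth lowers density even when no bouton is lost.
7. Compare changes through a strain-by-age interaction, testing length in both directions. Healthy stocks can also lengthen and lose density with age.

Marker loss exceeding that of the reference supports poorer synaptic maintenance, even in an expanding arbor. It does not establish functional failure and should be read beside the flight scores.

This approach rests on small samples in D. melanogaster. In another species, begin with a pilot to confirm that both antibodies label young junctions and to establish the direction and size of the changes.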